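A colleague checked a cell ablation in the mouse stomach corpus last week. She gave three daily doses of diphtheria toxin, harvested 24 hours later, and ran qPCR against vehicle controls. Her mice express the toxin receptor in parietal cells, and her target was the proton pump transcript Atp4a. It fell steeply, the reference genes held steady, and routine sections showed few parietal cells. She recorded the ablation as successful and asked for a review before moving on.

Her conclusion stands. A transcript can hide ablation when survivors induce it, as apparently happens with the Wnt target Lgr5 after chief cell killing in Lgr5-DTR mice. Experience there is mixed, so users of that model should check Lgr5 against intrinsic factor staining.

She, however, removed parietal cells and measured Atp4a, a product of their differentiation that neighboring cells do not switch on in response to injury. Its fall relative to vehicle can be read in the ordinary way, and her histology agrees. She can proceed.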